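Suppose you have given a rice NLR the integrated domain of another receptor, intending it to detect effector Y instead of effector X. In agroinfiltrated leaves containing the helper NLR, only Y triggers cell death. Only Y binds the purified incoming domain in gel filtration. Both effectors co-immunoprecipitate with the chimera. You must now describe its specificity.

Question 1: Did the switch succeed?

Yes. Specificity is judged by activation, and only Y activates. Counting bands would wrongly suggest broadened recognition.

Question 2: Why might X still precipitate?

The beads recover whatever associates with any region of the receptor, including the unchanged parts. This has been described in few receptors, so it needs testing here.

Question 3: Which control belonged in the first experiment?

A receptor with the domain removed and its flanks joined belonged beside the wild type and chimera. If it recovers X, the rest of the receptor suffices for association.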